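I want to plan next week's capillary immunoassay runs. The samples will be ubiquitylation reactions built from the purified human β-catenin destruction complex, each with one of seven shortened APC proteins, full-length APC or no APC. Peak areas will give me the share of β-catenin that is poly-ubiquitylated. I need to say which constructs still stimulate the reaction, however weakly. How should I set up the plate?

My difficulty lies in the reaction, whatever instrument reads it. Fully active kinases support so much ubiquitylation without APC that I could call a partly active construct dead. Partial GSK3 inhibition lowers that baseline more than it lowers the APC reaction.

So I'll first titrate CHIR-99021, vehicle included, against full-length APC and no APC. I'll bracket 5 µM, which should give roughly sixfold stimulation at 30 minutes with 5 mM ATP and 150 nM AXIN1-kinase complex. Whichever dose separates my controls best goes into every well of the comparison.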